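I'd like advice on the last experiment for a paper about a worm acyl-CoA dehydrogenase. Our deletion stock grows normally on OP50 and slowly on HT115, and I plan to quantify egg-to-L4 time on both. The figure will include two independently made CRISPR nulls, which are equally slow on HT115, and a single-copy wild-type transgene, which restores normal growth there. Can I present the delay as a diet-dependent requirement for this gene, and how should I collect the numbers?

Yes. A change of food can mislead when the claim rests on one stock. RB2355, for example, is severely delayed on HT115 but not OP50, without RNAi, owing to a background mutation in the copper importer *chca-1* rather than its listed *lev-1* deletion. But your independent nulls share the phenotype on the assay food, and a wild-type copy rescues it. That assigns the delay to your gene, so there is no need to hunt for a second mutation.

1. Bleach well-fed adults of the wild type, all three mutants and the rescued line.
2. Put about 40 eggs on each of three plates per line and food, using pure lawns at one temperature.
3. Score time to mid-L4 blind to genotype, and repeat on three separate days.
4. For each line and day, subtract the wild-type median on the same food.
5. Report the HT115 delay minus the OP50 delay, with a confidence interval across days.

Put all five lines in the figure and state the requirement as your gene's.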